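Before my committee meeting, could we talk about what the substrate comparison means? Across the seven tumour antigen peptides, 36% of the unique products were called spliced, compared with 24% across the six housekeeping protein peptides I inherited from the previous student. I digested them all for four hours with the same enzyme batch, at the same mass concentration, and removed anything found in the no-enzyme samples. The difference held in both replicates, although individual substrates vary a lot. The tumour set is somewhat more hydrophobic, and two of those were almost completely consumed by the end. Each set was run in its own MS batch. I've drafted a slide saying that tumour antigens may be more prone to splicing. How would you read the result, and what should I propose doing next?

I'd read this as a difference between two peptide sets that you can't yet attribute to tumour origin. MS batch is completely confounded with group, and a more sensitive run finds disproportionately more rare, spliced products. Near-complete digestion can also inflate their share, while hydrophobicity, synthesis quality and the inherited stocks' age could all contribute. So could length, if the tumour peptides are shorter: more of their products would retain an original substrate end, and those tend to be spliced more often than internal ones. Your replicates show repeatability, but the sample size is still seven versus six.

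Before the meeting, plot one point per substrate, with and without the two exhausted ones, and against consumption, length and hydrophobicity. Compare end-containing and internal products separately. If the gap disappears within both classes, their mix probably explains it. Calculate the spliced share of intensity too, since unique counts don't measure yield. Check the no-enzyme runs for longer impurities already containing the junctions, especially in the hydrophobic peptides, and exclude matching products, which your subtraction would miss.

Propose rerunning leftover digests from both sets in one randomised MS batch first. If the gap vanishes, it was probably analytical. If it persists, or nothing is left, digest newly synthesised, purity-checked stocks at equal molarity, sampling at 0, 0.5, 1, 2 and 4 hours, and compare at roughly 30 to 50% consumption. A surviving difference would justify a larger panel matched for length and hydrophobicity, since the proteasome responds to sequence, whatever its origin.

I'd retitle the slide "Spliced product diversity varies between substrates" and show the individual points, with the batch limitation stated.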